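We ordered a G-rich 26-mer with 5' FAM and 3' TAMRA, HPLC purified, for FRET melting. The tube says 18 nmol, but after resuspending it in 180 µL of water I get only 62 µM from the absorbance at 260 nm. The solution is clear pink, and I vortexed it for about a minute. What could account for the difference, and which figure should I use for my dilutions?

Use the measured concentration, once you have checked how it was calculated. You expected 100 µM, and the likeliest explanations are an underestimate from the folded oligo, incomplete dissolution, or less material than the label states.

Calculated extinction coefficients assume an unfolded strand, so quadruplex formation can make the concentration read low, although it is unlikely to explain the whole gap. Check that your coefficient is specific to the sequence and includes both dyes, which together contribute roughly 50,000 per molar per centimetre at 260 nm. Counting them twice would also give a low result.

A clear solution can still leave a film on the tube. Spin it down, warm it to 60°C for ten minutes away from light, vortex and remeasure. A rise points to incomplete dissolution. Then read a dilution in water at room temperature and at 90°C in a capped cuvette, aiming for an absorbance of 0.2 to 0.8. The hot reading gives the better estimate.

If it stays near 62 µM, you have about 11 nmol. Use that value and ask the supplier to check the final yield. It is still plenty for FRET melting at 0.2 µM, and 10 µL plus 52 µL of water gives a convenient 10 µM working stock.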